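Someone tracking injected cells by PET would naturally assume that radioactivity in bone means cells in bone. Yet dying cells spill their radioactive metal tag, which circulates and lodges in the skeleton, inflating the apparent number of arrivals. Any tag that outlives its cell can be collected by something else and credited to the wrong owner.

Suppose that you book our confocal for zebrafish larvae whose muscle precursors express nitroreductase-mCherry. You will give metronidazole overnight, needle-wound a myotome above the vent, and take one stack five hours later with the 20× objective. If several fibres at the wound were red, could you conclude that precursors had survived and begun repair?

You could not, because you would be judging cells by their tag just after killing them. The ablated precursors correspond to the dying injected cells, mCherry to the metal, and damaged fibres probably to bone. Counting those fibres would exaggerate survival and make the ablation look weak.

After ablation, wounding can turn existing fibres red within hours, and only temporarily, without any fusion. Report yours as probably having taken up released mCherry, adding that one stack cannot exclude earlier labelling. To measure repair, book sessions before wounding, a few hours afterwards and daily for three days, keeping settings constant. Follow the same myotomes, including vehicle and unwounded controls. Exclude fibres that were already red or that redden early and fade, and count only those gaining lasting label from about one to two days.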